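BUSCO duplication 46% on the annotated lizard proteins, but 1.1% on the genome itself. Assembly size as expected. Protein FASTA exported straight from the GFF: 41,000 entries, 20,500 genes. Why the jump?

The jump is almost certainly from alternative isoforms. You have two proteins per gene on average, and BUSCO in protein mode counts isoforms of one gene as duplicates. The genome's 1.1% and expected size argue against retained haplotigs.

- Keep one isoform per gene by running agat_sp_keep_longest_isoform.pl on the GFF.
- Export the proteins again with gffread -y, and check that you have about 20,500.
- Rerun BUSCO with the same version and lineage. Duplication should fall to around 1 to 2%, with completeness barely changing.

If it stays high, look up the duplicated hits from full_table.tsv in the GFF for overlapping models with separate gene IDs. Keep the full annotation for release, and use the reduced set for BUSCO and orthology work.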